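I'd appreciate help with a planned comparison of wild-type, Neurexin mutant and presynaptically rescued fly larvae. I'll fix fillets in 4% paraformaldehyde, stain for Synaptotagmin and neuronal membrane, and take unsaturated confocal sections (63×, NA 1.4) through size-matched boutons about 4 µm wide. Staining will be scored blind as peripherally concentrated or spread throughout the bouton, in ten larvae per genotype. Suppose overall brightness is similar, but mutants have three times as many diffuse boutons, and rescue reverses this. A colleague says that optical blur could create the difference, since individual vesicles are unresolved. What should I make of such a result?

I'll start with the scale of the thing being scored. A synaptic vesicle is about 40 nm across, so your colleague is right that individual vesicles are unresolved. But the score depends on where the whole population sits within a 4 µm bouton. At NA 1.4, I'd expect roughly 0.2 to 0.25 µm lateral resolution and 0.6 to 0.8 µm axial resolution. Blur will soften a peripheral band, but to fill a centre two micrometres or so wide, it would have to be several times worse.

Could the section itself fool me? A plane grazing the top of a hollow shell looks like a filled disc, and a very flattened bouton could bring its upper and lower surfaces into one section. Central sections through boutons this large should generally avoid that. To produce your result, mutants would have to be consistently much flatter or imaged further off centre, with the bias disappearing on rescue. That seems unlikely with matched sizes, and the membrane channel lets you confirm the equatorial plane. Similar brightness and unsaturated images also argue against a dim centre simply becoming more visible in mutants. The same optics apply to all three genotypes, so blur would mostly make real differences harder to see.

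The remaining question for me is what the stain represents. Synaptotagmin is a good vesicle marker, but it can also reside in the plasma membrane and endosomal compartments. That limits how precisely I can name the displaced structures, although it doesn't undermine the change in staining pattern.

I would take the result as a real redistribution of Synaptotagmin, showing that presynaptic Neurexin is needed for its normal peripheral concentration within boutons. Optical blur is not a credible explanation for a threefold, rescuable difference. Altered vesicle clustering is the likeliest interpretation, while claims about docking or individual vesicle positions would need electron microscopy.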